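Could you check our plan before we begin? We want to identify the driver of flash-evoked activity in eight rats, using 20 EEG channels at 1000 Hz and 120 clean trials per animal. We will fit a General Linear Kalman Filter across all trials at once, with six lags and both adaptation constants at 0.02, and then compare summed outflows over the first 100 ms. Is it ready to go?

People usually ask first whether there are enough trials, and 120 clean ones is ample.

I would look instead at how freely the model can change from moment to moment. Give an estimator many coefficients and a short memory, and it builds passing noise into its picture of the system, while still reproducing the data well.

In your plan, updating from all trials at once makes old estimates give way quickly, and six lags across 20 channels supply the coefficients. The resulting false links would tend to blur the difference between source and followers, so you could wrongly decide that no area leads.

I would change that step. Even at 1000 Hz, joint fitting with constants near 0.02 can fail to single out the true driver despite an excellent fit. Run the filter through each trial alone, calculate its connectivity, and average afterwards. Keep six lags if your longest delay is about 6 ms, and repeat with neighbouring orders and constants up to 0.05, since these values are only starting points. Expect the peaks to lag somewhat. If you later need sharper timing and know the delays, return to joint fitting after antialiased downsampling to 500 Hz, with three lags and constants of 0.02–0.05.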